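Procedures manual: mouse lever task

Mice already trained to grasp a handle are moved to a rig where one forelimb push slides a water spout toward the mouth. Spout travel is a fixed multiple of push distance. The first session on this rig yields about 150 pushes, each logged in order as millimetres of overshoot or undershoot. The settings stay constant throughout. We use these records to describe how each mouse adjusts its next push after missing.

Most people would first regress change in error on current error across the entire session. However, a mouse new to this rig must discover how far the spout travels. Its early misses are large and fall on one side, so they dominate the fit and usually lower the rate. The answer then reflects its initial guess. Find each animal's steady state first.

1. Confirm that the block has no catch-trial perturbations, because these restart learning.
2. Fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors. This gives a mean that resists occasional slips.
3. Record the width of its 95% confidence interval, 2·t(0.975, n−1)·SE, where n is the number of trials and SE is the standard error. This measures how well the mean is determined.
4. Add one earlier trial and refit, repeating back to the first push. Stable trials tend to narrow the interval, while learning trials widen it.
5. Keep the window with the narrowest interval. Choose it separately for each mouse, because animals settle at different times.
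6. Plot the errors with the window marked, and check that they are flat and near zero inside it. The search returns a window even if the mouse never settled, so distrust very short ones.
7. Within the window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. The rate is −b1. Refit from a somewhat later start, since a clear change suggests leftover learning.
8. Repeat the fit on shuffled copies of the window's errors. Independent noise gives a rate near one without any correction, so this is your baseline.
9. Report the rate as an index, with its confidence interval and the trials used, so others can see what it describes.

Support for this window rule comes mainly from simulations, so do not skip the checks in steps 6 and 7.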